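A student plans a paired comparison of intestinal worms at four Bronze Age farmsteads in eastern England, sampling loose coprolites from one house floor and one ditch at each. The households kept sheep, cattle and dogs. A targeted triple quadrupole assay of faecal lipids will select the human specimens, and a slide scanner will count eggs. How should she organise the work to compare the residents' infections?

Prehistoric British coprolites can combine human-looking lipids with plentiful dog DNA.

**1. Is the lipid assay enough to select specimens?**

No. However precisely the lipids are measured, she risks counting a dog's worms as a resident's. Every candidate needs a host DNA check, whatever its appearance.

**2. What should she run?**

She should shotgun sequence each interior, its neighbouring floor or ditch sediment and a blank, initially to about 2–4 million reads. She then compares dog and human counts across all three and checks both hosts for ancient damage.

**3. Which specimens enter the comparison?**

Those with damaged human reads and little dog DNA qualify. Undamaged dog reads, or a matching level in the blank, suggest contamination. Equally abundant dog reads in the sediment leave the producer open, while scant host reads leave a lipid-only attribution. Damaged dog reads far exceeding human reads and controls favour a dog, though eaten dog tissue remains possible. She should report both results for those specimens, mark them possibly canine and omit them from the comparison.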